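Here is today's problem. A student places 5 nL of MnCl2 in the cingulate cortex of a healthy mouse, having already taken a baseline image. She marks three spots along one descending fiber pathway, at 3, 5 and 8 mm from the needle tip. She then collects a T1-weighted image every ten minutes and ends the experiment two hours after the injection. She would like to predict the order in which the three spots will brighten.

Your first instinct is probably to rank them from nearest to farthest, and here you would be right.

When does that ranking let us down? It fails when we compare images taken long after the manganese has arrived, say at six hours and the next day. By then the deposit is running out. A distant direct target can be fading while a closer nucleus keeps gaining, perhaps from a loaded relay.

But look at when she stops. Her whole recording lasts two hours. The source is still well stocked, and the tracer is still making its first trip along a single pathway. Travel time is exactly what she is watching.

So divide distance by speed. At about 5 mm/h, we get 36, 60 and 96 minutes. That speed is borrowed from optic nerve, so trust the order more than the exact minutes. She should align and normalize her images, note when each spot first stays above baseline noise, and plot those times against distance, checking the nearest spot for local diffusion.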